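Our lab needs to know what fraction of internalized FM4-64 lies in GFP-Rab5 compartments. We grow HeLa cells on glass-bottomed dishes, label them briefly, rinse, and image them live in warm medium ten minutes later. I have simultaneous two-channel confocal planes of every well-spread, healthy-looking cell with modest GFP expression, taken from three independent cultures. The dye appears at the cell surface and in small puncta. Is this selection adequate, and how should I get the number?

Your selection is adequate. Choosing cells by general appearance falls short when this measurement is made in live Tetrahymena that have been immobilized for imaging. Those ciliates can acquire apparent multivesicular phagosomes that concentrate FM4-64, more often after long periods beneath a coverslip and especially in polyethylene oxide. One then has to preview the dye and keep only cells containing few or none.

You are imaging HeLa cells attached to the dish they grew in, with ordinary medium above them. Nothing has been done to restrain them, and there is no reason to import an exclusion rule from a mounted ciliate.

Analyze the set you have. Subtract background and outline each cell's interior, leaving out the plasma membrane because your question concerns internalized dye. Threshold each channel independently to retain bright structures. Add up the FM4-64 intensity in pixels belonging to both masks, then divide by the FM4-64 intensity throughout its own mask. Summarize the values by culture, and report the time after labeling, since dye normally moves onward from early endosomes.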